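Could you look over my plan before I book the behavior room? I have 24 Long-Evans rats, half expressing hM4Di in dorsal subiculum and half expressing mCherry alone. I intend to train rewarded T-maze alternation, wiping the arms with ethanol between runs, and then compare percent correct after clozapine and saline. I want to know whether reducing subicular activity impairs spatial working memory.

Add a rotated condition now. Wiping reduces odor, but partly inhibited rats may still alternate by how the arms look and feel, hiding a deficit.

Use a symmetrical cross maze blocked into a T. Between sample and choice, turn it unpredictably by 90° or 180° in either direction, making all intramaze cues unreliable. Always block north, start from south, and reward the room location opposite the sample. Give at least four drug-free rotation sessions first. Then test both groups under clozapine and saline on both versions, matching delay and handling.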